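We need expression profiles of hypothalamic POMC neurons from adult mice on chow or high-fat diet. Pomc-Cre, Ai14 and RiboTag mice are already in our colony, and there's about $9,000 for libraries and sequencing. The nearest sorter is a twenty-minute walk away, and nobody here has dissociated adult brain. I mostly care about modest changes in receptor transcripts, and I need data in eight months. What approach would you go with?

I'd use Pomc-Cre with RiboTag. Adult neurons dissociate poorly, and the resulting stress could swamp modest receptor changes.

Start breeding now, allowing three months to reach diet age, two to three on diet and two for sequencing and analysis. Aim for six replicates per diet, each pooling two or three same-sex, snap-frozen arcuate dissections. Pilot the anti-HA pulldown, checking Pomc enrichment and glial depletion by qPCR. Sequence pulldowns and inputs at about 30 million reads, which should fit your budget.

The main catch is that developmental Pomc-Cre activity also labels some AgRP neurons, so confirm key hits by RNAscope alongside Pomc. If you can do stereotaxic injections, a Cre-dependent RiboTag AAV in adults avoids this. Single-nucleus sequencing is better for resolving subtypes, but less sensitive for scarce receptors.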